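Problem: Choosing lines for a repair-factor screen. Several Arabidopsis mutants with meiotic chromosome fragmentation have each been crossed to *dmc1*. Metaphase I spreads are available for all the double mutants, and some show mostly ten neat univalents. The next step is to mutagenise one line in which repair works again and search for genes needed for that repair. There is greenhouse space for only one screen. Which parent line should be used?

Confirm repair before choosing, or you may screen for the loss of something already missing. Neat univalents can carry breaks, probably held together by cohesion until sisters separate. Score roughly 50 or more anaphase II to early telophase II cells per genotype across several plants, including wild type and both singles. Calculate fragmented cells divided by cells scored for each plant. Choose a line that demonstrably forms breaks, stays near *dmc1* in fragmentation, and approaches its low number of seeds per silique. If none qualifies, postpone the screen.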